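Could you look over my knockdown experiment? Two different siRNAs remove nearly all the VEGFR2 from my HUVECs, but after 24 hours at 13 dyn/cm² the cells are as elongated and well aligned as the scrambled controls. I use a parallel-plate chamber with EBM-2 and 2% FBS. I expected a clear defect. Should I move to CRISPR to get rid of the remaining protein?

Try changing the basal medium first. VEGFR2 knockdown spares alignment and elongation in low-serum EBM-2, even though shear phosphorylates the receptor there, but impairs both in M199 regardless of growth supplements.

Run scrambled and knockdown cells side by side in each base, matching donors and keeping 2% FBS. Switch four hours before flow, then apply 15 dyn/cm² for 24 hours. Add Tie-2 siRNA, which should suppress both responses in either medium. This pattern has had little independent checking, so replicate and test the interaction between medium and knockdown before investing in editing.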